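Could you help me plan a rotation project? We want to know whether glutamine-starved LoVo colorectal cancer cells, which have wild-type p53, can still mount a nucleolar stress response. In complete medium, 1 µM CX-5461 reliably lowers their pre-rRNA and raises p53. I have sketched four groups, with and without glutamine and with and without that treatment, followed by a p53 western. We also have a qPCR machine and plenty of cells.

A CX-5461 dose that depletes pre-rRNA in complete medium can fail to deplete it once glutamine is gone. At 1 µM, p53 may then stay flat even though uL5 and uL18 are still being synthesised. Your four groups would make that look like broken signalling, when about 10 µM can restore both responses. Build the project around finding the effective dose in the starved cells.

First, precondition for roughly 16 hours in either 4 mM or no glutamine. Treat each set for 8 hours with vehicle, 1 µM and 10 µM, adding 2.5 and 5 µM since you have cells to spare. Give an extra starved well an MDM2 inhibitor to show that p53 can accumulate. If you must cut back to one starved dose, keep 10 µM.

Second, collect RNA alongside protein. Quantify the 5′ external transcribed spacer by RT-qPCR, and express it and p53 relative to that medium's own vehicle.

Third, read the two together. Two unchanged values point to an ineffective dose. A pre-rRNA drop with no p53 rise justifies looking downstream. The lowest concentration that changes both becomes your working dose.

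Fourth, label nascent RNA to verify that transcription fell, because the pre-rRNA level is synthesis rate multiplied by lifetime. If labelling and qPCR disagree, stop transcription with 20 µM actinomycin D and sample across an hour. Fit the natural log of abundance against time, take the slope as −k, and calculate the half-life as ln(2)/k.

Finally, test whether any recovered p53 reflects nucleolar stress, as the drug also targets topoisomerase II. Measure γH2AX, check that uL5/uL18 knockdown abolishes the rise, and compare independently titrated BMH-21.

In your report, describe the tenfold increase as a starting point. It is not a measured potency shift, and the reason for the resistance remains open.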